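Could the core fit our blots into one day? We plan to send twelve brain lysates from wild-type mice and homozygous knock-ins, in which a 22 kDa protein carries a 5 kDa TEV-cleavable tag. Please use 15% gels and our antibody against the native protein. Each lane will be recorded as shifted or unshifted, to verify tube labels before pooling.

You are putting tagged and untagged forms side by side, and the two need not be detected equally. On the receptor GluA2, a similarly small tag smears the band and makes normal abundance look low. Your protein might behave that way too.

That misleads only when intensity is read as amount, however, and you are scoring position. A fainter or broader upper band still identifies a knock-in tube, and these gels readily separate 22 from 27 kDa.

One day is enough. Send the lysates in ordinary sample buffer, and we will run each once beside a size ladder and return the twelve calls.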